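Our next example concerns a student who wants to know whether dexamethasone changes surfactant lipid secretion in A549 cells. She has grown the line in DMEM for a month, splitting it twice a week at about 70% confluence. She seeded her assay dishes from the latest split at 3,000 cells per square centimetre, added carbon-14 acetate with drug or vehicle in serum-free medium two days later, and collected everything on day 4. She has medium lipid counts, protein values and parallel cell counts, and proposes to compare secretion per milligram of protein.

Can she go ahead? Yes, and it is worth seeing why a month in culture does no harm here.

Culture age becomes a problem when A549 cells stay in the same dish for weeks. Their secretion per unit protein peaks at about one week, and afterwards metabolism declines and many cells die, probably from crowding. Such a monolayer can look mature because it has stopped growing and stored lipid, even though it makes hardly any phosphatidylglycerol.

Now look at how her cells were kept. They were split before reaching confluence, and the assay dishes were seeded sparsely. The clock that matters starts at the last plating, so these are four-day-old cultures. She has no reason to repeat the work at other harvest times.

She should therefore do what she proposed. For each dish, she multiplies lipid counts per millilitre by the medium volume and divides by cell protein. She then compares drug with vehicle across independent platings and reports the difference with its confidence interval.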